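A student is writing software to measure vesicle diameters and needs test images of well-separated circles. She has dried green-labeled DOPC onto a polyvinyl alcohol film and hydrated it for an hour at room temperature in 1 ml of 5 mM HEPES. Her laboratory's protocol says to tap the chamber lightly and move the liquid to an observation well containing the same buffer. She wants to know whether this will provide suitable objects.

The buffer is only 5 mM HEPES, with no added salt, and that detail governs the harvest.

**1. Should she follow the protocol as written?**

Yes. At low salt, DOPC swells into distinct, closed spheres, and light tapping frees them individually. She can see their shape beforehand by focusing on the film and then raising the focus a few micrometers.

**2. When would the same protocol give poor test images?**

It would do so after swelling in PBS or another buffer with about 150 mM NaCl. There the membranes form crowded, attached domes, which tapping sheds as bunches of touching rings. She would then deposit little lipid and lift the vesicles off by pipetting gently just over the film. Her present buffer does not call for that change.

**3. How should she finish the preparation?**

She should coat the well with 3 mg/ml beta-casein for five minutes, tap the growth chamber, and transfer with a cut tip. She can then photograph single vesicles that show no tubules or debris.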